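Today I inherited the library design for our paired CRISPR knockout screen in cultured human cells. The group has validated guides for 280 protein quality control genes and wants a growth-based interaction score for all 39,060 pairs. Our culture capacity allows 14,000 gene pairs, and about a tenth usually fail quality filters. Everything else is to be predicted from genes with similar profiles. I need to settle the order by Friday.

My instinct is to sample pairs at random, but I should consider what the prediction needs. It finds similar genes by comparing scores with partners they have in common. I expect 12,600 usable pairs, so coverage f is about 0.32. With N = 280, scattering leaves Nf², about 29, common partners. Neighbors picked on so little information may be accidents of noise.

At 60% coverage or more I would still scatter, and between 50% and 60% there is no clear choice. At 32%, I should pair a random panel with every gene, including the panel's own members.

I will keep 800 slots for random validation pairs outside the panel. That leaves 13,200 to cover m(N − m) + m(m − 1)/2 pairs, and m = 52 just fits at 13,182. Even after random failures, two genes should share about 42 partners. I will let a script draw the 52 so that our favorites get no preference.

Once scores arrive, I will rank each gene's neighbors by Euclidean distance over common partners, adjusting for how many there are. For A–B, I need A's scores with the five nearest neighbors of B measured against A, and the corresponding five for B. I then add 25 scores between their neighbors, going further down both rankings wherever there is a gap. I will fit a linear regression on these 35 features, since plain averaging tends to do worse.

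The validation scores stay out of every distance and feature. Their correlation with my predictions is the figure to report, because cross-validation on panel pairs may misrepresent the untested block. I should warn the group that positive interactions, and genes resembling no panel member, may be predicted poorly.

The cutoff is approximate, the explanation is unproven, and results differ among labs. Before Friday I will look for a comparable dense human map, mask it repeatedly under both designs at our coverage, and see whether the panel actually helps.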